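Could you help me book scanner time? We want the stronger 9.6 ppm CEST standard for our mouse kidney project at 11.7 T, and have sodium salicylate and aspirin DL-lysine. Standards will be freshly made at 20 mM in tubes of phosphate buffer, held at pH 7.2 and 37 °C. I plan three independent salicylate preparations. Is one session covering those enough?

Drifting exchange rates would be the usual concern, but you have fixed both pH and temperature.

Your schedule does assume that the detected molecule will outshine its precursor. That can fail when a precursor converts quickly and travels to the measured site more effectively. In mouse kidneys, intravenous aspirin DL-lysine gives roughly three times the contrast of equimolar salicylate, apparently for that reason.

Such a reversal needs a journey through the body and something to speed conversion. Your tubes offer neither. You set the concentration with a pipette, and without esterases, fresh aspirin remains mostly intact and silent. Even complete hydrolysis would only bring it to the same 20 mM salicylate.

Book the one session for your three salicylate preparations. Put them in the coil together, and allow time for a B0 map, unsaturated references and images at ±9.6 ppm.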